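A nickel column is meant to fish one protein out of a bacterial extract by gripping its histidine tag. Yet some tagged proteins carrying positively charged peptides flow straight through, possibly because the tag is tucked away. Overnight incubation with a mild detergent improves their capture. The general point is that a poor catch may reflect an inaccessible handle, however much protein is present.

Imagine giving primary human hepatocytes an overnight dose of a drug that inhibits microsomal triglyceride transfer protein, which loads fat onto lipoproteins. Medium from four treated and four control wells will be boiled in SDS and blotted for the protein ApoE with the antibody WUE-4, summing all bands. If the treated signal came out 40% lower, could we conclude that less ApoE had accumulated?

That inference rests on one handle being equally easy to grip in both groups. If treatment obscures it, the treated group will seem depleted. The antibody takes the column's role here, and its binding site takes the tag's. This kind of drug causes these cells to release ApoE bearing more sialic acid, a sugar that may obstruct the site. The whole apparent drop could therefore be a change in detection.

Whatever the mechanism, WUE-4 under-detects sialylated ApoE, and detergent is no rescue this time, because the bias persists after SDS electrophoresis. Before boiling, split every sample. Give half neuraminidase, which removes the sugar, and half buffer alone, for an hour at 37°C. Blot the pairs together and check that more enzyme adds nothing. If digestion doubled the treated signal but raised controls only 1.2-fold, the ratio of 0.6 would become 1.0. Without such a test, report only reduced immunoreactivity.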